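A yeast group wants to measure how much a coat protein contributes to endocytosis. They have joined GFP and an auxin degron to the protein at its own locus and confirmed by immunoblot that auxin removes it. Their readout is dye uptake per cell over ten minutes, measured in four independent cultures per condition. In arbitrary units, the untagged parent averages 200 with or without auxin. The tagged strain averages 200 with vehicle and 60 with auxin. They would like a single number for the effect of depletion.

The right number follows from the two things done to the protein, which are tagging it and then destroying it.

Step 1. Let P be uptake in the untreated parent. Tagging leaves some fraction t of that uptake, so the tagged strain in vehicle gives V = tP.

Step 2. Depletion leaves some fraction r of the parent's uptake, so the induced strain gives I = rP. This assumes that auxin has no effect of its own, which the treated parent confirms.

Step 3. The quantity the group wants is the loss relative to normal cells, 1 − r. The usual comparison of auxin with vehicle gives 1 − I/V, which equals 1 − r/t.

Step 4. These two expressions agree when t is 1. They diverge when a tag impairs the protein, as a fluorescent fusion can in an assay that needs high activity. As t falls toward r, the measured effect falls toward zero, however complete the degradation. That risk is why a minimal degron with a short epitope is the default for a new strain.

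Step 5. Find t from the data. Here V/P is 200/200, so t is 1 and the tagging cost, 1 − V/P, is zero. The GFP fusion supports normal uptake in the very assay being used, and the vehicle control is a sound baseline.

Step 6. Apply the usual formula without correction. The depletion effect is 1 − 60/200 = 0.70, so removing the coat protein reduces dye uptake by 70%.

Step 7. Repeat that calculation for each independent culture and its matched vehicle control, and report the mean and confidence interval alongside the parental values and the blot.

The group should keep its GFP strain, because a smaller tag would have no lost uptake to restore. The value of t belongs to this assay, so they should measure it afresh for any other phenotype.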